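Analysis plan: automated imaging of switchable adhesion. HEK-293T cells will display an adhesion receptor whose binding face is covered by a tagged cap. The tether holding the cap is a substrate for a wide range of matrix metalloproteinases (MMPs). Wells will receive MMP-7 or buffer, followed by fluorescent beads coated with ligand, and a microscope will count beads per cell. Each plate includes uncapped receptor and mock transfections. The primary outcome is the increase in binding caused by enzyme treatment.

Bead counts reflect all cleavage since the receptor was made, including cleavage during culture. HEK-293T supplies its own MMP-2, -11, -15, -16 and -17, which can leave buffer wells almost fully active. Because some activity persists under marimastat, inhibitor wells will not define the capped baseline.

We will first image a receptor with a 3C-cleavable tether of equal length. If it also binds untreated, the cap will be redesigned. If only the MMP version binds, imaging will move to a Cas9 clone lacking all five genes, with each locus sequenced and uncapped receptor production matching the parental level.

Counts will be normalized to receptor expression, and leak will be reported as (buffer − mock)/(uncapped − mock). Acceptance requires leak comparable to the 3C control, near-uncapped binding after digestion, and no shortened, tagless receptor on a blot of untreated cells.

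The knockout approach has little evidence behind it, and findings differ between laboratories. A trial plate must therefore meet these criteria before the main run.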